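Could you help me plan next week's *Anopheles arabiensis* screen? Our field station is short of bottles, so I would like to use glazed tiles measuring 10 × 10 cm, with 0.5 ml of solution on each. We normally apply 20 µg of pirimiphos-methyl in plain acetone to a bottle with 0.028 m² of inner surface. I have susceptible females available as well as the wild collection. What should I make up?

Match the bottle's dose per area: 0.020 mg ÷ 0.028 m² gives 0.714 mg/m². Each 0.01 m² tile therefore needs 7.14 µg, so prepare 14.3 µg/ml and spread your 0.5 ml. Large potency losses on tiles arise with insecticides that need the adjuvant MERO, such as clothianidin. Your pirimiphos-methyl goes on in plain acetone and should perform similarly in both formats, so the ordinary conversion is appropriate. Include your susceptible females, solvent controls and a few standard bottles as usual. Tile doses remain unvalidated, so use standard assays for formal reporting.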